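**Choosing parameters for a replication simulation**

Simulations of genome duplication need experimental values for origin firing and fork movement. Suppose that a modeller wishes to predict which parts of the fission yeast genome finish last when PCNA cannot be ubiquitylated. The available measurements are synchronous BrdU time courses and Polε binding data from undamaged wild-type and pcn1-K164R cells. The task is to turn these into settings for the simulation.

The usual approach scales fork speed by the mutant's slowdown, which builds a probable fault in PCNA itself into every prediction. Bulk replication is almost normal without the ubiquitin ligase Rad18, and bound Polε shows no detectable drop without Rad18 or without the SUMO ligase Pli1. Neither K164R measurement should set a modification parameter.

Calibrate against rad18Δ, retaining effects that K164R shares and the double mutant does not aggravate. Published results are not uniform, so confirm these relationships in the strains being modelled.

Obtain BrdU sequencing time courses and calculate the replicated fraction of each roughly 300 bp bin as E × G / E_full. Here E is depth-normalised enrichment over unreplicated input, E_full is its value after replication, and G is the dot-blot signal relative to completion. Fit cumulative normal curves against G, then tune the simulation to the strain differences at G = 0.25, 0.5 and 0.75.

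Expect unchanged early origins and delayed late regions between origins. The accompanying loss of loaded PCNA and excess of single-stranded gaps suggest unfinished Okazaki fragments, but label that mechanism as an assumption.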